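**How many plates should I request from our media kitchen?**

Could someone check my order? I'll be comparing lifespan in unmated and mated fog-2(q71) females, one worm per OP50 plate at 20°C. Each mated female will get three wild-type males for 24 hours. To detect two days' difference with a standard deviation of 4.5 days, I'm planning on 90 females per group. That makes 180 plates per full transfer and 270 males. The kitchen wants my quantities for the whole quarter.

**Best answer**

You will probably need more than twice that order, because the worm count behind it is too low. Expect over half of your unmated females to be lost to vulval rupture, and around half of the mated ones to eggs hatching internally. With just 40–45% dying of old age, 90 worms buys you about 36–40 usable deaths.

Work backward from the deaths you need. At 80% power and two-sided 5% significance, that is 16 × (4.5/2)² = 81 per group. Dividing by 0.45 gives 180 females, and dividing by 0.40 gives 203. If reordering is difficult, use 0.33, which gives 246.

At 203 per group, you need **406 plates per full transfer and 609 males**, with plate use falling as animals die. Failed matings are extra, so divide the mated group's setup plates and males by your success rate. For orientation, about 30% of matings fail with wild-type hermaphrodites, but measure that for your females.

These losses aren't the same in every lab. If yours has no records for this setup, run about 30 unmated and 30 briefly mated females alongside each other until they are all dead. Redo the arithmetic with each group's retention, and leave some slack because 30 worms give a rough answer.

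To get full value from those plates, settle your exclusions now, including rupture as intestine coming out through the vulva. Note when and why each worm is lost, and show the counts by group, as similar totals can mask different problems. Say that your lifespan estimates cover only worms that avoided rupture and internal hatching. A bigger order won't cure that selection, so also run the comparison with both counted as deaths.

Request 60 plates per transfer and 90 males for the pilot now. Give the kitchen a forecast of about 410 plates per transfer, plus spare mating plates, and confirm it afterward.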